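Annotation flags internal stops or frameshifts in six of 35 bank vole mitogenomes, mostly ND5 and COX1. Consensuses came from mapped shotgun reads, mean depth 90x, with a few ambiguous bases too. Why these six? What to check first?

Most likely these six have consensus errors caused by reads from nuclear mitochondrial copies (NUMTs), which would explain both the broken frames and the ambiguous bases. ND5 and COX1 are the longest mitochondrial protein genes, so they catch the most errors. First open the flagged positions in IGV beside two clean samples, and rank all 35 by mitochondrial depth, mitochondrial to nuclear depth ratio and ambiguity count.

I would consider the causes in this order:

1. NUMTs show up as two sets of reads, with the stop or indel linked to other mismatches. Samples with relatively little mtDNA, often from a different tissue, suffer most. Remap against the nuclear and mitochondrial references together, require mapping quality of 20 to 30, and check that this leaves no coverage holes.
2. Poor local coverage or reference mismatch shows up as depth dips and clipped reads, which a 90x mean can hide. A distant reference can also add ambiguous bases despite strict mapping quality, possibly because losing true reads raises the NUMT share. Check whether the six share a lineage, since some bank voles carry introgressed northern red-backed vole mtDNA. Remap to a reference from the same lineage or iteratively to each sample's own consensus, then recount ambiguities before discarding any sample.
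3. Consensus calling is at fault if most reads support an intact gene. Call as haploid, normalise and filter indels, especially in homopolymers, and mask sites below 10x or 80% agreement. Note that bcftools consensus can apply variants that failed filters unless you exclude them.
4. Contamination gives mixed sites throughout the genome that persist after remapping, often matching another sample. It explains ambiguities better than frameshifts, and substantial mixtures call for a fresh extraction.

If the reads cleanly support the consensus, check the gene boundaries and confirm translation table 2, although a wrong code should affect all 35.

Should the cause remain unclear, assemble the six de novo with GetOrganelle, adding one clean sample as a control. Any remaining conflict can be settled by Sanger sequencing from a long-range PCR product. Use N for unresolved bases rather than editing them to match the reference.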